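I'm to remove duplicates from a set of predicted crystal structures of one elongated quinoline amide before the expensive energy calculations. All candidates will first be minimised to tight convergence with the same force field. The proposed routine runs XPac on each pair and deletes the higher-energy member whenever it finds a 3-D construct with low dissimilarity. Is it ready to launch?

Inconsistent geometries would be the usual concern, but a common, tight minimisation deals with that.

What bothers me is discarding a whole object because something within it has a twin. A rule like that confuses close relatives with copies, since their distinguishing parts never enter the score.

XPac can build a 3-D construct from alternate molecules, and its index ignores the intervening ones. I could therefore delete a distinct polymorph, possibly the one that would rank best in the final calculation. Adding Mercury at its default size leaves another hole: fifteen of these long molecules can match within a double layer despite different stacking.

Duplicates must be fully isostructural, so I'll have the routine flag pairs without deleting them. For each, I'll check that the construct accounts for all molecules, then overlay 20 to 30 in Mercury, starting at 20% and 20°, with the cluster visibly extending past a double layer. A candidate goes only when both comparisons leave nothing unmatched.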